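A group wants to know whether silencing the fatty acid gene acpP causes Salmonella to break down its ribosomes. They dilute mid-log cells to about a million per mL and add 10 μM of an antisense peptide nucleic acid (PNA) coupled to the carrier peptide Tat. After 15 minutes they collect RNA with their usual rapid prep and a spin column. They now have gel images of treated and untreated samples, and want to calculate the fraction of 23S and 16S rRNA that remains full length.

A gel lane is the product of treatment, lysis, purification and electrophoresis. Band position reports RNA length in the cell only if the later steps leave length and mobility unchanged. As simple bookkeeping:

Observed difference = antisense effect + nonspecific cellular effect + difference in extraction effects.

Comparing treated with untreated lanes assumes that identical handling cancels the last term. However, only treated cells bring conjugate into the lysis tube. After Tat-PNA exposure, hot formamide lysis (RNAsnap) can markedly shift the apparent sizes of 23S and 16S, even after column cleanup. Mild lysozyme lysis with the same columns gives normal bands. Measuring signal at the expected positions could therefore count displaced rRNA as lost.

Free Tat does not reveal this effect, nor do KFF or RXR conjugates at 5 μM. The test must involve the intact conjugate in question. Scrambling its PNA removes the antisense term, while splitting one culture between lysis methods holds both cellular terms constant. The procedure follows from this.

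1. Prepare untreated, targeting conjugate, scrambled conjugate and free Tat cultures, allowing about five million cells per extraction.
2. Add RNAprotect Bacteria, wait 10 minutes, and pellet at 21,000 × g for 20 minutes at 4°C.
3. Resuspend in TE, pH 8.0, with 0.5 mg/mL lysozyme. Incubate for 5 minutes at room temperature, vortexing briefly three times.
4. Add 3.5 volumes of RLT, then 1.5 times the combined volume of absolute ethanol. Purify on miRNeasy columns.
5. Lyse a parallel portion of each culture the old way, using identical columns.
6. Run equal amounts, 60–100 ng, on 6% polyacrylamide with 7 M urea, and stain with SYBR Gold.

A shift shared by the scrambled conjugate and absent after lysozyme belongs to the extraction term. Quantify full-length rRNA only in preparations free of it. The evidence covers one strain at low density and the mechanism is untested, so establish the shift's direction and size on your own gel.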